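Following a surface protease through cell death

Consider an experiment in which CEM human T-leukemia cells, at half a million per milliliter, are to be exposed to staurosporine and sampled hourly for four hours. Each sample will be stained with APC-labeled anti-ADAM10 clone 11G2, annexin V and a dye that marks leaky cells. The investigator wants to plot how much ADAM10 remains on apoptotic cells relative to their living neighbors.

Expect almost every apoptotic cell to be 11G2-negative within roughly three hours, while its non-apoptotic neighbors still stain. CD43 shedding by ADAM10 increases over the same interval. The epitope, in the disintegrin domain, may become hidden against the membrane, or the enzyme may act early and then leave the surface. Because 11G2 gives the same result either way, build an independent measurement into the experiment.

Divide each sample before any fixation or permeabilization. Stain one half with 11G2 and the other with a knockout-validated antibody to a different extracellular domain. Exclude leaky cells, and add an active caspase-3 probe so that the live reference is negative for both apoptosis markers. For each antibody, plot:

(apoptotic signal − apoptotic background) / (live signal − live background).

When only the 11G2 curve descends, masking is supported, and the second antibody is the first substitute to try, though none is established. When both descend, sort intact cells by annexin V, surface-biotinylate equal numbers on ice, capture with streptavidin and immunoblot. Read a preserved mature ADAM10 band as support for two hidden epitopes, and a diminished band as surface loss.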